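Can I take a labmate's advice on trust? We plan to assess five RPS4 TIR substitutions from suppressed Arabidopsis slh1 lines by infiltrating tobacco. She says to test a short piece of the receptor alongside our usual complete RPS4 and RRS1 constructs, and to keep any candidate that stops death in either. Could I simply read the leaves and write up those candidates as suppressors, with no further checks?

Follow her advice on which candidates to keep, but leaves alone can't establish that they are suppressors.

The reason for the extra construct is solid. A38V and L101F, both from suppressed slh1 plants, stop the isolated RPS4 TIR domain from killing tobacco, while full-length RPS4 carrying either one still kills with RRS1. Using only the pair can cost you about a third of your TIR candidates.

Put each change into GFP-tagged residues 1–250 and infiltrate it without partner or effector, beside the wild-type fragment. Run your usual pairs too. Blot both formats on day two, since a scarce protein can also leave a leaf green, and score on day three. Include a known neutral substitution if you have one. If that fails too, don't classify anything on the fragment alone.

Describe a fragment-only failure with normal accumulation as lost autoactivity of the isolated domain. Then cross that line to rrs1-1 and to rrs1-1 rps4-21, and grow the F1 at 21°C. Call the mutation causal when the first cross gives stunted, high-PR1 plants and the second gives suppressed ones.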